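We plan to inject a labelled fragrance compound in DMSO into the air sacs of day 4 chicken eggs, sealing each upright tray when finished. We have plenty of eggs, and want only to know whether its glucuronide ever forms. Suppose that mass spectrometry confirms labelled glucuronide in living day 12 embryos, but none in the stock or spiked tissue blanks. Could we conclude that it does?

Your dosed eggs will queue with concentrated solvent near living tissue, where delay can add injury. Minutes spent upright reportedly raise early embryo mortality, probably because the embryo floats under the deposit. That is why toxicity tests call for sealing and laying down each egg immediately.

You may lose some embryos too, but losses mislead when the answer depends on death rates or on survivors being typical. Yours asks only whether a product can form. Deaths elsewhere in the tray cannot put labelled glucuronide into a living embryo.

So yes, you could conclude that it forms in the developing egg. Run the trays as planned, and report the identification with its blanks.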